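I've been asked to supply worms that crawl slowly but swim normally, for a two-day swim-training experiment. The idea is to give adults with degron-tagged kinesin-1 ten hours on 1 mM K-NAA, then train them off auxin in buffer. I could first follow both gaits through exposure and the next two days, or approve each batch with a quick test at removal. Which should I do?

The quick test would certify a function at one moment for use much later. A function can coast after its protein has gone, perhaps on supplies already delivered, and ending treatment doesn't promptly restore the protein.

Here adult crawling slows by about 6 hours and swimming only at about 14. My batches would pass, then swim badly the next day as their crawling recovered. We might blame the training.

So I'll do the time course, because intact at removal doesn't mean spared. I'll score both gaits from 1 to 24 hours on auxin, staggering starts to match ages. Then I'll measure protein and both gaits in untrained worms at 0, 24 and 48 hours after the pulse, against age-matched controls. I should warn the team now that this pulse is unlikely to give them two days of normal swimmers.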